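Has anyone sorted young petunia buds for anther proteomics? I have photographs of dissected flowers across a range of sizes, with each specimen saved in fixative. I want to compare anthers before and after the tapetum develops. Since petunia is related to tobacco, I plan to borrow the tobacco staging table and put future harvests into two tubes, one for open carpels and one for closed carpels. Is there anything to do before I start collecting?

Photographs like yours catch organs changing at different speeds, so one lingering carpel shape can cover several anther stages. In short-day tobacco, the inner tapetum forms about two days before closure. Your "open" tube could therefore contain plenty of tapetum.

Petunia's timing may differ, so section your saved specimens first. For each, note carpel fusion, inner tapetum and outer tapetum separately, then plot them against pistil length. If open carpels occur both with and without tapetum, drop that criterion. Collect from length ranges on either side of the transition, and spot-check them by sectioning.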